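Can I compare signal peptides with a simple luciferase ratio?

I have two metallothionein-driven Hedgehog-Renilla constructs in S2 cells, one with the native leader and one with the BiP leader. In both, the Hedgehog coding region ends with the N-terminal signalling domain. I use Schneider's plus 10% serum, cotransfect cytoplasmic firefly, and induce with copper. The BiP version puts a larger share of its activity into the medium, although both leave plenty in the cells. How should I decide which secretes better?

Best answer: Yes, use the ratio, and keep your present medium.

There is a complication with overexpressed full-length Hedgehog in these cells. It needs cholesterol to cleave itself, and because fly cells cannot synthesize sterols, serum alone can leave a backlog of precursor that makes secretion look poor. In that situation you would add cholesterol before and during induction. Your constructs both end with the signalling domain, however, so they are HhN. They have no autoprocessing domain and no cholesterol-dependent cleavage to complete. Extra cholesterol is not expected to improve their secretion, and there is no autoprocessed fraction to correct for.

I would run the comparison like this:

1. Set up independent transfections with matched cell density, DNA amount and serum lot. Include untransfected wells for background.

2. Induce everything together in equal volumes of fresh medium. Using 100 µM copper sulfate for 36 hours is reasonable.

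3. Collect the medium and spin it gently to remove loose cells. Wash and lyse the cells from each well.

4. Read Renilla in both fractions within the instrument's linear range. Subtract background and scale each aliquot to the total volume it came from.

5. Work out R = medium activity/lysate activity for each well, and compare the constructs across transfections.

6. Check that lysate firefly is comparable and that little appears in the medium, so leaking cells aren't mistaken for secreting ones.

If BiP consistently gives the higher R in healthy cells, it secretes better under your conditions. Look at total medium activity too if yield is what you care about, since a good ratio can accompany weak expression.

The signal remaining in your lysates is unsurprising. HhN accumulates in the endoplasmic reticulum and Golgi, so you should not expect either leader to empty the cells.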